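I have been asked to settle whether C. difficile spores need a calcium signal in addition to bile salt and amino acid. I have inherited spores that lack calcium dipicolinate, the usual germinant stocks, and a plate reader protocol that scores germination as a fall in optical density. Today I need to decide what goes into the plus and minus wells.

I will make the minus wells by simply omitting CaCl2, leaving the background calcium in place. A few micromolar seems necessary for germination itself, perhaps as a cofactor, so stripping everything out could fool me into calling the signal essential. Germination in these wells would mean it is optional.

Depletion gets its own experiment. I will titrate EGTA up to 50 µM, take the lowest strongly inhibitory dose, and test equimolar calcium with and without it, alongside EGTA-only and untreated wells. I will infer a trace requirement only if calcium rescues without stimulating alone.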